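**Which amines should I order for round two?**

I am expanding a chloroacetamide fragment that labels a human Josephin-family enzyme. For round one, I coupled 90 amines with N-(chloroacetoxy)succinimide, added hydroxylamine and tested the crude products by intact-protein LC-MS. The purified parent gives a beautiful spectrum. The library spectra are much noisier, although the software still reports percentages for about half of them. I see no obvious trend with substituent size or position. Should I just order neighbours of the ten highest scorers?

**Best answer:** A labelling percentage is a ratio of protein peaks, and it means little when those peaks approach the noise. Your library wells received hydroxylamine, while your purified parent did not. Hydroxylamine can remove the signal of certain proteins, so your top ten may be accidents of peak fitting. Rebuild the ranking before ordering.

1. Test the quench first. Give your enzyme the complete assay incubation with DMSO, hydroxylamine alone, quenched amine-free mixture and unquenched amine-free mixture. Inspect absolute intensities and adducts. A relative's tolerance is no substitute, and neither the mechanism nor a safe dose is established.
2. If hydroxylamine lowers the signal, drop it, as long as the unquenched blank leaves most protein unmodified. Each chloroacetylation adds about 76 Da. If that background is heavy, lower the ester excess or purify. If the signal survives quenching, keep the quench and look elsewhere for the noise.
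3. Remake the library. Combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing 20 mM ester and 30 mM diisopropylethylamine. Include DMSO-only and reagent-only wells, and check conversion by LC-MS after one hour.
4. For a sensitive enzyme, add nothing further. For a tolerant one, quench an aliquot immediately before use at the tested concentration.
5. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Measure after 24 hours at 4 °C. Unquenched wells may hold up to 50–100 µM ester, depending on conversion, so read the reagent-only wells first.
6. Keep compounds whose expected single adduct surpasses the purified parent at 50 µM. Eliminate those that label more than once.
7. Confirm the leaders in purified form and check them by competitive lysate profiling, since extra labelling can simply reflect reactivity or lipophilicity.

Order your next amines around the compounds that pass.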